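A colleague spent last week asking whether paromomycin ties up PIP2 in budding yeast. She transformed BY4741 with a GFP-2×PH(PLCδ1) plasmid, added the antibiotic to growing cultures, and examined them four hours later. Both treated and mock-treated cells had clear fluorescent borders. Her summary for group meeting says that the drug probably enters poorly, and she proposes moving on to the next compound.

The images do not yet justify that conclusion. Neomycin can disturb PIP2 signaling while this reporter remains on the membrane, probably because the reporter wins the competition for lipid. Paromomycin could behave similarly. The most useful change is to repeat the experiment with less PIP2 in the membrane.

She should introduce galactose-inducible myristoylated p110α, which converts some PIP2 into PIP3, and make a matching kinase-dead strain. CAAX-anchored p110α would strip away too much signal. Neither strain should carry kanMX, which protects against several aminoglycosides.

After growth in raffinose, each strain gets five hours in 2% galactose, with or without drug. The essential checkpoint is that active enzyme alone leaves labeling at an intermediate level. If it does not, she should change the induction before continuing.

A pilot in that strain will set the sample size, with a minimum of three experiments and over 100 cells per group each time. For each strain, she should subtract the treated percentage of labeled cells from the untreated percentage. A sequestering drug should cost the active strain more. Any membrane spots belong in a separate count, as they do not establish PIP2 specificity.

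Next comes growth without the reporter, using soluble p110α because it does no harm alone. She should spot serial dilutions on glucose and galactose plates with a tolerated dose and look for stronger inhibition than in kinase-dead cells, then repeat with PLC1 overexpression against empty vector. Comparisons must stay within one medium, since galactose itself may increase toxicity, as it does for neomycin. Calcofluor white or Congo red should show no such selectivity.

For indirect support, she can ask whether the drug weakens the Ypk1 T662 phosphorylation induced by 2 µM myriocin over two hours.

Neomycin is the only precedent, so it should be her positive control. Even consistent results would show only reduced availability until she measures total PIP2.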